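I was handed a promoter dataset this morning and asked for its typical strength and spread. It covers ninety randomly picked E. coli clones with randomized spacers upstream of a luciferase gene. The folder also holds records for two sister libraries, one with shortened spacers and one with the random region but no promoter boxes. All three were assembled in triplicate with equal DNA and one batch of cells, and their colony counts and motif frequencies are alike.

Can I treat these clones as representative? Very active promoters can drop out during cloning, even with translation turned down, leaving a misleading ceiling and survivors loaded with weakening motifs. That would show up as fewer colonies and shifted sequences relative to weak and promoterless libraries. The sister libraries provide exactly that comparison, and neither sign is present.

So I'll do the usual summary. I'll subtract blanks, divide luminescence by cell density, and report the median and interquartile range, bootstrapping over clones for confidence intervals. I don't need any new cloning.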